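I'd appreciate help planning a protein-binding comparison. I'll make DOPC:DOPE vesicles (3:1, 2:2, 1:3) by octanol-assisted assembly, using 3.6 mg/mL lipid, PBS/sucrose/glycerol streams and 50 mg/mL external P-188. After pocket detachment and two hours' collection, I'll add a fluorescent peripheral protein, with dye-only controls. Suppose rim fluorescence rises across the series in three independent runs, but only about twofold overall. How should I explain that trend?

Your series raises DOPE from 25% to 75%, provided the bilayer inherits the supplied ratio. One lipid could preferentially leave with the octanol pocket, but compressing that range substantially would take severalfold selectivity. Both lipids have identical oleoyl chains and zwitterionic headgroups, so a modest bias is more plausible, and it would preserve the order. A twofold response is no evidence of sorting, since binding need not be proportional to DOPE content.

Residual octanol or P-188 could also occupy sites the protein uses. They are supplied equally throughout, so they could shift or dampen binding, but creating the trend would require strongly composition-dependent retention. That is less likely than a direct lipid effect, although it limits comparison with affinities in polymer-free membranes.

I would explain the trend as a real, modest preference for DOPE-rich membranes. The likeliest reason is that PE's small headgroup creates packing defects that ease insertion, with headgroup hydrogen bonding another possibility. Below saturation, twofold corresponds to only about 0.7 kT, or 0.4 kcal/mol, which suits such a mechanism. Compare similarly sized, pocket-free vesicles, subtract the solution background, and report compositions as supplied ratios. A protein titration would show whether affinity or capacity changes.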